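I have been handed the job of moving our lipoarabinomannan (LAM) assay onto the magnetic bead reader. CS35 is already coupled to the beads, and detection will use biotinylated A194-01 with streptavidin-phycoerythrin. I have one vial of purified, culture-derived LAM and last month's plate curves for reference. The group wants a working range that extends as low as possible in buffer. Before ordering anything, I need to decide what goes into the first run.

Ordinarily I would titrate beads and detector against the stock as supplied, but that leaves any blocked epitopes blocked. Both antibodies bind arabinan tips, and many tips bear esters such as succinate that probably get in the way. Changing the reader will not alter that chemistry.

So my first variable is deacylation. I will bring three aliquots to 0.25 N NaOH and hold them at 37 °C for 30, 60 and 120 minutes. Each then gets equimolar acid and desalting. A fourth gets acid and base already combined. I must measure carbohydrate afterward, or column losses could disguise an improvement.

Will I miss the lipid anchor? I would if LAM had to adsorb to polystyrene, which rules out a quick check on antigen-coated plates. My beads hold it by the sugar.

In wells, the expectation is saturation at around eight- to tenfold lower concentration, so I will add four twofold steps at the bottom. On beads that is only a prediction. I will calculate native EC50 over treated EC50 and adopt the shortest incubation giving the full shift.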